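My reading keeps showing cells responding to the preliminaries of an experiment. Drugs that stall ribosomes are meant to hold their binding partners in place for detection. Heavy treatment can instead lower the signal, probably because cells stop initiating translation and so leave the state being captured.

Likewise, gut organoids are routinely propagated by breaking them up. For unknown reasons, fresh fragments establish poorly in an interferon dose that recovered fragments tolerate, so the dose looks inhibitory. Both times, preparation gets mistaken for biology.

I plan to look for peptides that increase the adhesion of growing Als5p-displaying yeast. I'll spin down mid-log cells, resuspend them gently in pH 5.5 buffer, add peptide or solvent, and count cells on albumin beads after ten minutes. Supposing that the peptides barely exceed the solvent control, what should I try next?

My control is handled just before the readout too, and an already stimulated control may leave less room for a response. Harvesting is my version of the drug or the fragmentation. It probably clusters Als5p, pushing the baseline up, so I could discard a real enhancer. Unlike the organoid workers, I have no evidence that waiting helps.

One pelleting with gentle resuspension can raise initial binding about 1.7-fold, even if I never vortex. Before raising the dose, I'll grow cells in medium with 50 mM MOPS at pH 5.5 and add peptide directly to slowly pipetted 1 mL samples. Any buffer exchange must first reproduce the binding of unspun cells.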